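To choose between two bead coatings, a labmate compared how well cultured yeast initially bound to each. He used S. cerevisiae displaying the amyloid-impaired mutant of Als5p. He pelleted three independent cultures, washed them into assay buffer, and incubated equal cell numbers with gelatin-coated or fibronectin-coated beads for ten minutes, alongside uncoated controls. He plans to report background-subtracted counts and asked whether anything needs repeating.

Washing by centrifugation is standard, and its weakness is that it can activate wild-type Als5p, pushing initial binding above the level in culture. Such cells should be assayed directly in buffered growth medium. His cells, however, display the amyloid-impaired mutant, which still binds ligand but lacks the force-induced clustering thought to cause that rise. His washes are appropriate, and nothing needs repeating. He should subtract the uncoated-bead counts, compare the coatings within each culture, and report the mean difference with its uncertainty as a result for this mutant.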